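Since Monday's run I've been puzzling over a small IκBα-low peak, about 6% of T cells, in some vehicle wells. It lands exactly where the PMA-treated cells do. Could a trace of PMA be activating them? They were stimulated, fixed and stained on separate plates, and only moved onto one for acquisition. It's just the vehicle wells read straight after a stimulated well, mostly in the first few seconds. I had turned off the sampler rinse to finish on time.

This is almost certainly carryover of stimulated cells in the sampler. PMA can't activate cells that are already fixed, and yours only shared a plate after fixation. Cells left in the probe or tubing would appear early in the next well, at exactly the stimulated intensity, just as you describe.

Turn the rinse back on. For a quick check, run a stimulated well followed by plain buffer, with and without rinsing. IκBα-low T cells should appear in the buffer and largely vanish with the rinse. If they persist, increase the wash volume, clean the probe and put buffer wells between conditions.

Monday's data are probably usable. Plot IκBα against time, find where the low population disappears, and exclude that opening interval from every well, recording the rule in your analysis. Check that the trimmed vehicle wells match those that didn't follow a stimulated well. If they don't, reacquire any leftover sample with rinsing, or exclude the affected wells. A 6% contaminant will shift the median only slightly, but it matters if you report percent IκBα-low.

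When time is tight, read all the vehicle wells first and lower the stopping count if you have events to spare. Keep the rinse, since carryover between stimulated wells is much harder to spot.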